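Any step that washes or extracts a sample can remove weakly attached components, which then seem never to have been there.

A washed pulldown of a myosin motor can retain its tightest light chain yet miss calmodulin, which fills most sites on the working motor. Calmodulin probably lets go during the washes.

Similarly, EDTA applied to cyanobacterial membranes to detach part of ATP synthase also detaches their light-gathering antennae. In dim light, this unintended loss masks much of the resulting rise in photosynthetic rate.

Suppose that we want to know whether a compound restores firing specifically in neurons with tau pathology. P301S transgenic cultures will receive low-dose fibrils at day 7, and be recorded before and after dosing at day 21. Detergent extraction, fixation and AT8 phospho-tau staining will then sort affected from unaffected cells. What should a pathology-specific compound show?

Here too, we read only what withstands a stripping step. Inclusions remain, like the tight light chain, while earlier pathology can go the way of calmodulin and the antennae. If those cells are impaired and respond, a specific compound will seem to act on healthy neurons too.

Extraction can hide widespread seed-induced AT8 staining, and no add-back will recover it. Findings differ between labs, and the link to dysfunction is correlational, so check locally.

1. Fix seeded and unseeded pilots in 4% paraformaldehyde without detergent, then permeabilise and stain.
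2. If AT8 separates them, leave recorded coverslips unextracted. Score early pathology separately, starting with thresholds at the unseeded 95th to 99th percentile.
3. If AT8 is high in both, classify by MC1, pFTAA or extraction, omitting the early class.
4. Compare baseline firing and drug responses in negative neighbours with those in unseeded P301S cultures.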